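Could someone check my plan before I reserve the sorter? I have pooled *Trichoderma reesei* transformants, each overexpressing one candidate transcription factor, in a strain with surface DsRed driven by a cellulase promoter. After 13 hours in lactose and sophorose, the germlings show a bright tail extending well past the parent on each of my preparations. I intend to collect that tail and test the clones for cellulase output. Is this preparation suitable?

Yes, sort the germlings. Early sampling becomes a concern with libraries that alter glycosylation, protein degradation or metabolism. Those processes probably restrict output only after secretion becomes heavy, so young cells can look just like the parent. Such pools call for about three days of induction followed by protoplast sorting.

Your library alters transcription factors, which can affect the reporter's promoter early, and you already see a repeatable tail. Making protoplasts would add days and sacrifice many of the sorted cells with no evident need.

1. Harvest fresh spores of both the library and the parent, and handle them the same way.
2. Induce for about 13 hours in 2% lactose and 0.003% sophorose. Check under the microscope that the germlings are still short enough for your nozzle.
3. Strain out clumps, which can block the instrument or pass for unusually bright cells.
4. Run the parent first, then place your gate on the library's tail. Compare events of similar scatter so that you are not merely choosing bigger germlings.
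5. Sort the brightest into individual wells of growth medium. Once they have grown, move them to potato dextrose agar to sporulate.
6. Keep some randomly chosen transformants too, as they will tell you how much the gate achieved.
7. Grow both sets in cellulose flasks and assay endoglucanase at about five days of induction. Express activity relative to mycelial protein, because undigested cellulose makes dry weight unreliable.
8. Judge the gains against a parent with the same selection marker. An auxotrophic recipient may produce less and flatter your clones.

A bright germling is still only a candidate, so let the flask results decide which strains you keep. You can book the sorter on your existing schedule.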